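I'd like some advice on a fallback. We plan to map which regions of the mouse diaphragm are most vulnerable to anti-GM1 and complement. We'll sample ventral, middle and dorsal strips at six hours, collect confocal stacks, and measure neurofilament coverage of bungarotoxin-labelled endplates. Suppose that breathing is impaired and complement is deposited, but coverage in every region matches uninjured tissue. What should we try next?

Before changing the experiment, ask whether the thing you detect can exist without the thing you care about. Whenever a signal survives transport or disassembly, it gives too generous a picture of its source. In plant roots, a fluorescent reporter can slip into neighbouring cells and make a gene seem active there. The pattern helps to expose it, since producing cells show a fine internal network while recipients glow diffusely.

In your case, neurofilament is the signal and an intact terminal is the supposed source. At six hours after anti-GM1, that protein can be broken up yet remain over the endplate. Coverage would overstate preservation, and you might declare every region resistant when some are badly damaged.

Go back to the same stacks and examine shape. Set criteria from injured and uninjured examples, hide the sample identities, and pick at least 100 endplates per region in each mouse from the bungarotoxin channel. Sort terminals into continuous, fragmented and absent, following apparent gaps through the stack. Uninjured tissue should score overwhelmingly continuous. Then build your map from the percentage with normal, continuous branching, with fragmented and absent terminals both counted as injured.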